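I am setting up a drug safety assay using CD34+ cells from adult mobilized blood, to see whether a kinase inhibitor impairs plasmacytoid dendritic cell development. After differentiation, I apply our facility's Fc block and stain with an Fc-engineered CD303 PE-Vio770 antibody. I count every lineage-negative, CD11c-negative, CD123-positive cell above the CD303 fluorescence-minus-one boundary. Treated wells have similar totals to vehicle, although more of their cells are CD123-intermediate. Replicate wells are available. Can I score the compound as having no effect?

That score is premature, because falsely stained intermediate cells could conceal a loss of real pDCs. They can bind CD303 reagents through a routine block, probably via CD64, and your minus-one tube cannot detect this. Fc engineering does not settle the matter, since the cyanine tandem can bind too.

Split both treated and vehicle cells among no block, the facility block, human IgG, TruStain FcX, IgG plus FcX, and IgG plus a monocyte blocker. The last pairing is especially important for your conjugate. Use 2.5 µL per blocker in 50 µL altogether as a starting point, and titrate the IgG. Allow 15 minutes at room temperature and stain with the blockers still present.

Compare CD303 brightness and positivity within each live CD123 subset. Select the treatment that best clears intermediate cells without dimming CD123-high cells, then compare CD123-high, CD303-positive counts per well. Accept any persistent intermediate signal only after checking CLEC4C mRNA in sorted cells.

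The supporting evidence is small and comes from cord blood, so establish the gates in your adult material.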